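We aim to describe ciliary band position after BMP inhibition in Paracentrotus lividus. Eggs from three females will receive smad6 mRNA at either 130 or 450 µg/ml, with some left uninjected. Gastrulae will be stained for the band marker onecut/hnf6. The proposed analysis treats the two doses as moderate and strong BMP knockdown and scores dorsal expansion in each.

The doses will get separate predictions. In P. lividus, smad6 mRNA below about 180 µg/ml expands onecut/hnf6 dorsally, whereas above about 220 µg/ml it also suppresses Nodal targets and produces ectoderm-wide staining. The 450 µg/ml group will therefore be analyzed as resembling Nodal knockdown. The 130 µg/ml group will represent BMP knockdown once stains show loss of dorsal msx with normal ventral chordin, a direct Nodal target. Either block removes msx, so chordin decides. Should it fall below control levels, we will inject less or use a morpholino against the BMP receptor Alk3/6.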